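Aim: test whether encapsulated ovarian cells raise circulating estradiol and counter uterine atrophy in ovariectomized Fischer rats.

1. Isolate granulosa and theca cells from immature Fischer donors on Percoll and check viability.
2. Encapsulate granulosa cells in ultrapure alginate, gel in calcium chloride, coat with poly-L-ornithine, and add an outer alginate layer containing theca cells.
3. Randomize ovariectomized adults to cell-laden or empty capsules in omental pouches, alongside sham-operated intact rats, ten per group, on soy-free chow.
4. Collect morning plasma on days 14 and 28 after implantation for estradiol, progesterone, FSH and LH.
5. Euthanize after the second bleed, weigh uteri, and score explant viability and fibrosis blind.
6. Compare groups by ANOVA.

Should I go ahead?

The cells first have to survive isolation, calcium gelation and polycation coating. These exposures are normally brief, the granulosa cells are already embedded when poly-L-ornithine is applied, and the theca cells are added afterwards. Once implanted, both depend on diffusion while vessels develop around the capsules. Some central hypoxia is possible, but the omentum is well supplied with blood, and explant viability scoring would reveal major losses. Inbred Fischer donors and recipients make rejection unlikely, while ultrapure alginate covering the polycation limits fibrosis.

The next question is whether immature cells will receive the signals needed to make estradiol. Ovariectomy raises LH and FSH, giving them a strong stimulus. Theca cells in the outer layer can respond to LH by making androgen, which readily diffuses inward for aromatization. The coating could slow FSH entry, but such membranes generally admit proteins of roughly 30 kDa. Granulosa cells might also luteinize, although the progesterone measurements would help reveal that shift. Two to four weeks is long enough for secretion to become established and the uterus to respond.

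A misleading positive result would require another source of estrogenic activity. Soy-free chow minimizes dietary input, and the randomized empty-capsule group accounts for surgery, material effects and steroids made outside the graft. Low rat estradiol concentrations can be difficult to measure, but uterine weight independently reflects cumulative exposure, with gonadotropins providing further support. Cycling will broaden the intact group's values without affecting the main comparison between cell-laden and empty capsules.

None of these risks seems likely to defeat the experiment or distort its answer over 28 days. It is reasonable to be fairly confident in the design, even though hormone restoration may prove partial. Go ahead as planned.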